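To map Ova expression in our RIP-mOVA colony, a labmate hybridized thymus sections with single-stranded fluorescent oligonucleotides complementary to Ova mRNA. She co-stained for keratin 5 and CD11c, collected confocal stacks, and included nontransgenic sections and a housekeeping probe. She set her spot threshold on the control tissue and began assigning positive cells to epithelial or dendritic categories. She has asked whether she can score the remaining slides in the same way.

Yes, she can carry on. The concern with this line arises when expression is mapped from conventional cDNA. By that route, RIP-mOVA shows Ova in dendritic cells and other antigen-presenting populations, although RIP-OVAhi shows it only in mature medullary epithelial cells. The cDNA can represent both RNA strands, so antisense transcription is a plausible, unproven reason for the difference.

Her probes are single-stranded and complementary to the message. They cannot pair with the antisense transcript, so that source of ambiguity is absent, and no additional strand assay is needed.

She should keep the threshold fixed, score coded slides, and sample cortex and medulla in each animal. Spots should be assigned through the full stack, because dendritic processes lie close against epithelium. Sections with poor housekeeping signal should be excluded. She can then report the fraction of each cell type containing sense Ova RNA above the nontransgenic background. That map describes her line, and another line would need its own.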